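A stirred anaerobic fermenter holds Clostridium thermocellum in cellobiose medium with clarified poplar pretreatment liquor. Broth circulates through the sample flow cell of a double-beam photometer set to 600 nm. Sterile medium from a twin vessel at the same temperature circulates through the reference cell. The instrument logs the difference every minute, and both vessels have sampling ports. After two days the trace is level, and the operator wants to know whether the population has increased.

Use the fermenter's own supernatant as the reference before interpreting the trace. The reason follows from what each beam sees.

In the linear range, the sample beam measures cell turbidity T plus broth color C. The reference beam measures sterile medium color R. The logged signal is S = T + C − R, so ΔS = ΔT + (ΔC − ΔR).

The trace therefore tracks cells only if both liquids change color equally. Yet this organism, whether wild type or tolerant, can lighten poplar liquor, making the bracket negative. Fading that equals the added turbidity gives a level trace, and greater fading can push it below zero.

Removing the cells isolates C. Read a withdrawn sample against water, centrifuge it, and promptly read the clear liquid with path length and dilution unchanged. Then T = whole-broth OD − supernatant OD. Repeat from inoculation onward, rerunning if necessary, and look for a rise exceeding replicate noise. Treat the twin identically to detect precipitates.

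The size of the fading is poorly established, so verify this calculation against cell counts.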